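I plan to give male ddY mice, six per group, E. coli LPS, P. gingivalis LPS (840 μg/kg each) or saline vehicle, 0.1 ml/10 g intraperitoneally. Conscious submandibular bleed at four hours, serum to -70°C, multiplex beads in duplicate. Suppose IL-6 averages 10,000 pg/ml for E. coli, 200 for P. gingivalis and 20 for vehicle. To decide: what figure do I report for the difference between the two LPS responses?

Let's put up 10,000, 200 and 20, then follow what happens to the mouse. Restraint, the needle and roughly 0.3 ml of saline can each provoke a little IL-6. But the vehicle mice get all of that and reach only 20 pg/ml, a tenth of the smaller LPS response. The conscious bleed is stressful too, though it is over too quickly for much new IL-6 to appear. Subtracting vehicle takes our ratio from 50 to 9,980 divided by 180, or about 55, so handling barely changes the answer.

Next we follow the blood. Clotting, tube surfaces and one freeze and thaw are shared, and any modest proportional loss largely cancels. The beads deserve a check, because 10,000 pg/ml can lie near the top of a standard curve, where saturation would understate the difference. If those wells fall within range, at a suitable dilution, that concern goes away.

Then we look at the LPS itself. Equal masses need not contain equal numbers of active molecules, and P. gingivalis preparations can carry lipoproteins that stimulate TLR2. Those could contribute to the small response, so we should name the source and purity grade. Differences in molecular mass are unlikely to explain fiftyfold, whereas weak TLR4 stimulation by P. gingivalis lipid A fits it well. Neither changes the measured comparison between these preparations.

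We report about 50-fold higher serum IL-6 with E. coli LPS than with P. gingivalis LPS, at 840 μg/kg and four hours. We give all three means, the absolute difference of 9,800 pg/ml, and a confidence interval for the ratio from the individual mice. P. gingivalis still produced about ten times the vehicle level. Our figure is a response ratio at this dose and time, since a potency ratio would require dose-response curves.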